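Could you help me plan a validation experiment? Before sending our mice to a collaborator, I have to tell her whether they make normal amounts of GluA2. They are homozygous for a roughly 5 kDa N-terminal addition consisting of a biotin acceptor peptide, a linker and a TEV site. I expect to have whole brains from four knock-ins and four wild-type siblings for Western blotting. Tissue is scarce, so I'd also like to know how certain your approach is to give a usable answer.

Base your answer on TEV-digested samples. Left intact, this receptor produces a dim, smeary doublet that invites a false report of underexpression.

Extract without heating, SDS or iodoacetamide. Set up paired TEV and vehicle reactions for all eight brains, for 1 hour at 30°C. Try a 1:50 mass ratio of protease to protein at pH 8 with 1 mM DTT. Denature afterward, and blot the four conditions side by side with an antibody to the retained receptor. Stay in the linear range, include smears, correct for loading, and calculate genotype ratios with confidence intervals.

Is it sure to work? For this insert on GluA2, cleavage does restore one band at the wild-type level, even though the mechanism is unexplained. The reaction conditions are generic and are not guaranteed, so pilot them on a little lysate. Look for one band near wild-type size, no remaining anti-tag signal and unaffected wild type. With another protein or tag, recovery would have to be tested.

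Once the digest passes, send her the cleaved ratio, first checking any persistent deficit by 15F1 immunostaining.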